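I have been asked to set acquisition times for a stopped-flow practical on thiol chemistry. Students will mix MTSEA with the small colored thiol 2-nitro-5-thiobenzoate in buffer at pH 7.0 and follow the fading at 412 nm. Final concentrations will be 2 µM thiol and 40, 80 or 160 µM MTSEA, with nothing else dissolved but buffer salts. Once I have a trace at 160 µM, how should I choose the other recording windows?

These traces arise from direct encounters between two small dissolved molecules. Each reaction removes one colored thiol, and MTSEA is in at least twentyfold excess, so its concentration barely changes. I should get an exponential decay with time constant τ = 1/(kC), where k is the second-order constant and C is the MTSEA concentration.

When would I distrust that scaling? I would question it inside a channel pore. At cysteine 679 of closed rat TRPV1, raising the pH of millimolar MTSEA cuts the charged form at least tenfold while only halving the rate. Near saturation is the best bet there, perhaps arising from slow uncovering of the cysteine or sluggish reaction of reagent already in the pore.

My mixture has no protein to hide the thiol or hold the reagent, and the pH stays put. The ordinary rate law therefore applies, and halving C doubles τ.

Five time constants will capture about 99% of the decay. I will use fresh reagent, record for 5τ at 160 µM, and double and quadruple that window for 80 and 40 µM.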